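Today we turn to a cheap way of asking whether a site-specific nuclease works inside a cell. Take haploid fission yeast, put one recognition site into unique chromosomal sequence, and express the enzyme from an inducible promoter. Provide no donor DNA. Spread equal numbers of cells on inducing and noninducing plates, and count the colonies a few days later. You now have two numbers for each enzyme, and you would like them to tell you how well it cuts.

They can tell you that only if a cut is lethal, which depends on where you put the site. Imagine it near a chromosome end, with no essential gene farther out. The fragment is lost harmlessly. Degradation moves inward, perhaps 20 kb, until it meets a repeat. That repeat recombines with a copy oriented the same way relative to its own telomere, and the chromosome gains a new end. Almost every cell can survive, and your excellent enzyme appears dead.

So choose the site and the readout together. For killing, use an internal locus such as lys1, with essential genes on either side and no nearby flanking direct repeats. Divide induced colonies by uninduced colonies, and normalize to a strain without the site. At a terminal site, score loss of a distal marker instead, and confirm the loss by PCR.

The evidence is limited to one end of chromosome II, so do not assume this for chromosome III, recombination mutants or other species. Check your own site by measuring early cutting on a Southern blot alongside plating.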